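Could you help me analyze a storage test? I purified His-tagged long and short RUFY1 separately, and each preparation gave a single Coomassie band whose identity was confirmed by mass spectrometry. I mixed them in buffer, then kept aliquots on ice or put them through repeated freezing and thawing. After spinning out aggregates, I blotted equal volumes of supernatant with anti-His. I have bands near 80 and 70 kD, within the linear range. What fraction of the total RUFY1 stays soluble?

The standard approach is to add the isoform bands, which goes wrong when one is really another protein. In HeLa lysate probed with sc-398740, for instance, the 70 kD band outlasts RUFY1 knockdown, so only the upper band is usable, as a measure of the long isoform.

Your tubes contain two purified, identified proteins in buffer, with no lysate to supply such a contaminant. Go ahead and sum them.

1. Box both bands in each lane, and sample the background from an empty area nearby.
2. On a bright-on-dark image, obtain each signal as area × (band mean − background mean), and add the pair.
3. Divide each frozen aliquot's sum by the mean sum of the aliquots kept on ice, using the same blot. Equal volumes are the right basis here, because normalizing to protein content would cancel the loss you want to see.
4. Report the ratio as total soluble RUFY1 relative to storage on ice.

Leaving out the lower band would conceal any loss of the short form.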